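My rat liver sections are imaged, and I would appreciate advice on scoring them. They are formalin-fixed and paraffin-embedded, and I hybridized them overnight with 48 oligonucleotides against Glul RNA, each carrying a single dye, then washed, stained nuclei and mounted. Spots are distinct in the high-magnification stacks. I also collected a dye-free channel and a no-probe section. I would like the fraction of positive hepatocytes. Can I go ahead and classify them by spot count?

Yes, go ahead with ordinary spot counting. An overnight step deserves a second look when it is HCR amplification, where hairpins at 60 nM can add nonspecific signal and 6 nM is worth trying. Your dyes are attached directly to the probes, and your overnight step was hybridization. There are no hairpins to stick or polymerize, so that concern gives you no reason to dilute anything or restain.

Use the dye-free channel to exclude autofluorescent cells. Segment the nuclei, expand their outlines to approximate the hepatocytes, and count spots with the same settings in every stack, including the no-probe section. That control shows how often the tissue itself fools the detector.

Set the positive cutoff at the upper tail of the count distribution, clear of the control counts, and inspect cells on either side of it. Glul-positive hepatocytes should form a narrow ring around central veins, which gives you a useful anatomical check. Divide positives by all scored hepatocytes for each animal. If spots merge in the brightest cells, describe their expression by integrated intensity.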